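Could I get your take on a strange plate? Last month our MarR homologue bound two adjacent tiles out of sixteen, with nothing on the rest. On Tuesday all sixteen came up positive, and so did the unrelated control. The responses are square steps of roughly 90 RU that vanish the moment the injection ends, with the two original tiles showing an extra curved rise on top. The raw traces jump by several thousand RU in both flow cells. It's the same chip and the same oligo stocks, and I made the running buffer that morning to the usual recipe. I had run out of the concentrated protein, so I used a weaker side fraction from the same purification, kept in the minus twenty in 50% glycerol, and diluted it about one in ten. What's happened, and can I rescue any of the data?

This is almost certainly a glycerol artefact. Your dilution left 5% glycerol, which shifts the refractive index by thousands of RU. The flow cells never cancel that perfectly, leaving a square 90 RU step everywhere. The curved rise on your original two tiles is real binding.

You can rescue yes/no calls by subtracting the unrelated control's trace from each tile, or by reading the response about ten seconds after the injection ends, when the bulk shift has gone. You could miss weak, fast-dissociating sites, and I wouldn't fit kinetics.

To confirm, inject storage buffer diluted one in ten without protein, which should reproduce the step. Then exchange the fraction into running buffer with a spin desalting column, remeasure its concentration and rerun. If protein is too scarce, match the running buffer's glycerol to your samples instead.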